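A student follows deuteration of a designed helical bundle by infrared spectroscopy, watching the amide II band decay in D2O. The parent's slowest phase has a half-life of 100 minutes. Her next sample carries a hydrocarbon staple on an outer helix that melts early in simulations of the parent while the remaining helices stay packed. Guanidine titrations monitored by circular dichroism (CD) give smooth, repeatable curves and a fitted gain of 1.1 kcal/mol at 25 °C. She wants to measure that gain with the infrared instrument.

Question 1. How much should the slowest phase change?

It will probably change little. Although exp(ΔΔG/RT) is about six, that is best read as an upper estimate. CD sees all helices, and the loose outer helix's transition can blend with the core's into one smooth curve. Stapling can shift that curve while scarcely affecting the last structure to open.

Question 2. How should she collect and analyze the spectra?

She should use one timetable for both samples, concentrated between 25 and 300 minutes, with a few readings the next day. Rates need about 5% precision to reveal a 30% difference. With matched conditions, no self-association and exchange in the EX2 limit, the slowest phase gives ΔΔG = RT ln(k_parent/k_stapled).

Question 3. Where else might the staple's effect appear?

It may show more strongly in the first minutes, when the outer helix exchanges. The infrared band cannot identify residues, so she should test the location by NMR or limited proteolysis. Such checks matter because few direct comparisons support this explanation.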